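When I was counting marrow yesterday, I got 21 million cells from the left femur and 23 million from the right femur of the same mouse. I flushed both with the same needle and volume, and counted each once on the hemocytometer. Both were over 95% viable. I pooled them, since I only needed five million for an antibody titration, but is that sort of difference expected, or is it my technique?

That's expected, and your technique sounds fine. The counts differ by about 9%, and a single hemocytometer count of 100 to 200 cells carries roughly 7 to 10% sampling error before any variation in flushing. Both are good femur yields with excellent viability, so pooling was sensible.

If you ever need cellularity per femur as a readout, cut the bones consistently and average two or three counts.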